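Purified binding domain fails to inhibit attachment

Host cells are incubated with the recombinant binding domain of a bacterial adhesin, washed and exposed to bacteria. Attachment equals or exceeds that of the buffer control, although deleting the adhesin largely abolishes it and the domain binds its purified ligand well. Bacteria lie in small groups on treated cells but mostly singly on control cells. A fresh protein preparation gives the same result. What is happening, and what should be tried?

The domain is probably bridging bacteria to the cells. It can cover host receptors while also capturing bacteria, through self-association with the native adhesin or binding to another surface component. This would explain the clusters and mask any inhibition, so the ligand may still matter. A fresh preparation can self-associate or oligomerise just as readily, even without added zinc. Bridging needs confirming, though.

1. Mix bacteria with the domain without host cells and look for clumping, then test whether immobilised domain captures them. Include the deletion mutant, since an effect on only the wild type implicates the native adhesin, while an effect on both suggests another partner.
2. Check the protein by size-exclusion chromatography and use the monomer peak immediately. Remove any dimerising partner, such as GST or Fc.
3. Titrate from about 0.01 to 10 µM and wash thoroughly. Test the last wash for clumping activity to detect carryover.
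4. Stain treated cells for the domain. Patches beneath bacterial groups support bridging.

If verified monomer still causes clusters, it is a poor competitor in this format. If available, block with a different adhesin's domain that binds the same ligand, alongside buffer and equimolar amounts of your domain and a related nonbinding one. Inhibition by the alternative, but not the nonbinding control, supports shared ligands.

Otherwise, preincubate the bacteria with soluble monovalent ligand or anti-adhesin Fab fragments, avoiding whole IgG because it can agglutinate them. Complementing the deletion with a binding-site mutant provides an independent test.

Score single bacteria and clusters separately, including in existing images, because fewer attachment events can be hidden by more bacteria per event.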